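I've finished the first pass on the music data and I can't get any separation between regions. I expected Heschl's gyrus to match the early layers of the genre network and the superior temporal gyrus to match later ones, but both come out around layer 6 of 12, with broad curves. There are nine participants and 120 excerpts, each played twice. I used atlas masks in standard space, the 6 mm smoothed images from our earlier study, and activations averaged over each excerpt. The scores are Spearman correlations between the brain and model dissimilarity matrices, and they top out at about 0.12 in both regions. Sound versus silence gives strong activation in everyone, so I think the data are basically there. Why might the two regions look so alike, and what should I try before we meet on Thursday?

My best bet is that the smoothing and atlas masks are mixing the two regions' signals. Heschl's gyrus is small, varies a lot between people, and borders the superior temporal gyrus, so your masks may be sampling much the same thing. Sound versus silence shows that the cortex responds, but not that its patterns distinguish excerpts.

I'd work in this order:

1. Check reliability today. Correlate each region's dissimilarity matrix between first and second presentations, and compute a leave-one-participant-out noise ceiling. A score of 0.12 is respectable against a ceiling of 0.15, but leaves much unexplained against 0.4. Also correlate the two regions across different presentations. If they agree about as well as each agrees with itself, there is little difference for any model to find.
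2. Undo the mixing. Refit on unsmoothed images with individual masks, using FreeSurfer labels or hand-drawn Heschl's gyri, and leave a gap of several millimetres between regions. If time is short, use unsmoothed data with medial Heschl's and lateral superior temporal atlas masks. Crossnobis distances help with noise if the repeats are in separate runs.
3. See whether the layers are distinguishable. Correlate the 12 model matrices with one another. If early and late layers correlate around 0.9, broad curves are inevitable. Averaging over time discards temporal structure, so add each unit's standard deviation over time, and compare early and late layers using partial correlations.
4. Look for shared acoustic drivers. Loudness and average spectrum could dominate both regions, so partial them out and see whether the curves separate.

For Thursday, bring the noise ceilings, the layer similarity matrix and the unsmoothed curves. Test each participant's late minus early score between regions, which is steadier than comparing peaks with nine people.

If reliable data still give matching curves, try voxelwise ridge and a network trained on broader audio tasks. Genre training may simply not produce the hierarchy you expected. Ridge reweights units and can favour different layers from your dissimilarity analysis, so run it before naming a layer in print, show both, and base your claim on any regional ordering they share.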